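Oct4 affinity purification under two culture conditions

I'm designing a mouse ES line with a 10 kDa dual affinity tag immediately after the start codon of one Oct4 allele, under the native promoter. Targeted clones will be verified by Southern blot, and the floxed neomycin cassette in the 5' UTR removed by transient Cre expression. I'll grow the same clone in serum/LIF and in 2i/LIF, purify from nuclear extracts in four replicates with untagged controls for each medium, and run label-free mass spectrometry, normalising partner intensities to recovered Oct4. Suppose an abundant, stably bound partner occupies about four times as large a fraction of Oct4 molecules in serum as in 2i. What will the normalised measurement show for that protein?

The protein will show a roughly fourfold higher Oct4-normalised intensity in serum/LIF than in 2i/LIF, a log2 difference of about 2, with some scatter among replicates.

A stably bound partner stays with Oct4 through purification, so its intensity tracks the amount of complex recovered, while Oct4 intensity tracks the total bait recovered. Dividing one by the other gives a value proportional to the fraction of Oct4 carrying that partner and corrects for differences in Oct4 abundance or purification yield. The two proteins give different signals per molecule, but those factors cancel between media. For example, occupancies of 20% and 5% would give a ratio near four, although neither normalised value would itself be an absolute occupancy.

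Could the tag alter output from the allele enough to distort this? It would have to change partner binding differently in the two media, since a shared proportional effect drops out of the ratio. Here the same clone supplies both samples, the native promoter drives expression, the cassette is gone and the other allele is untouched. A modest expression change would mainly alter how much bait you recover, which the normalisation already handles.

An abundant partner should also be well above the untagged background and quantified in both conditions, so missing values are unlikely to distort the ratio. Four replicates should comfortably resolve a difference of this size.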